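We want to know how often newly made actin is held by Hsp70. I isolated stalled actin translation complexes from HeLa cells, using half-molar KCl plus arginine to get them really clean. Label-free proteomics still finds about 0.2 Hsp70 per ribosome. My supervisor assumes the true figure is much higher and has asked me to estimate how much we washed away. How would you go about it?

Hold off on correcting upward. That wash can remove the 40S subunit, and Hsp70 may bind the uncovered 60S surface instead of actin. Normalize your abundances to the large-subunit mean, looking for depleted 40S proteins and recovered eIF6. Compare several actin lengths purified identically. Above all, map Hsp70's partners by crosslinking mass spectrometry, searching all ribosomal proteins and confirming that actin itself yields links. Length dependence with actin contacts supports binding. Constant occupancy with only ribosomal contacts suggests background, leaving engagement in cells unanswered. Evidence for this mechanism is limited, so compare a gentler preparation too.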